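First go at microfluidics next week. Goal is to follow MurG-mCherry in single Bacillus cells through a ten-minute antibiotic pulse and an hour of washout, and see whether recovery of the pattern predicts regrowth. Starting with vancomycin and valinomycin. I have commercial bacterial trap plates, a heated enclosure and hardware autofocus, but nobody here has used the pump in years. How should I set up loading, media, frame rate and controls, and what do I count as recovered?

Start with a dummy run, using fluorescein in the drug inlet to check for leaks and time its arrival and clearance at the traps. Then confirm that untreated cells grow steadily for the full experiment under your illumination.

- Warm the enclosure and plate to 37°C for at least an hour, and prime with warm, filtered medium. Load cells at an OD600 of about 0.1 to 0.2, sparsely enough to allow several doublings. Use the plate maker's pressures (about 2 psi for perfusion on CellASIC) and allow 30 to 60 minutes to settle.
- Valinomycin needs high external potassium to depolarize cells. Use LB with 300 mM KCl in place of NaCl and 50 mM HEPES at pH 7.5, for the preculture and both drugs.
- Try 30 µM valinomycin and vancomycin at two to five times the MIC, then adjust until only some cells regrow, since prediction needs both outcomes.
- Take phase contrast every minute and mCherry every two minutes, from ten minutes before the pulse, dropping mCherry to every five late in washout. Continue phase contrast for a second hour to catch late regrowth.
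- Include a solvent-only switch, and a drug-treated position imaged only in phase contrast to reveal phototoxicity.

Valinomycin is hydrophobic and can soak into PDMS, weakening the pulse and prolonging washout, so use fresh chambers and compare with cells treated and washed in a tube. If it lingers, 100 µM CCCP is generally easier to reverse, though it may affect MurG differently.

In B. subtilis, expect both drugs to gather MurG into large membrane foci, probably by clustering the fluid domains it occupies. Valinomycin tends to leave some of the normal small foci beside them, whereas vancomycin removes them. This may vary with your fusion and conditions, so check both on pads this week.

Define recovery beforehand as a pattern score, such as variation in intensity along the membrane divided by its mean, returning to the untreated range for three consecutive frames. That score can hide the difference between the drugs, so also require large foci to disperse and small foci to return to untreated numbers. Score regrowth separately, as elongation sustained above half the original rate. Then ask whether the pattern at a fixed time, say 15 minutes into washout, predicts later regrowth among cells still arrested. Count lysed cells as failures, and repeat on three days.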